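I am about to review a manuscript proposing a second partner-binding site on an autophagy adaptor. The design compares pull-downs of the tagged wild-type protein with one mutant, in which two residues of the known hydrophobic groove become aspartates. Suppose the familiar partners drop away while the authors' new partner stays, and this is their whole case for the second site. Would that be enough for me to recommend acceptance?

I would want one more mutant before accepting that inference. Losing the familiar partners would show that the aspartates disrupt those interactions, but it would not show that the groove has stopped binding everything.

The example I have in mind is overexpressed human TRC40. Aspartates in its groove reduce binding of most clients, while golgin-84 binds about as well as before, and CASP and giantin bind more. With lysines at the same positions, golgin-84 binding falls substantially, yet CASP stays enriched. Two partners that both look groove-independent with one mutant thus come apart with the other. I can't assume an autophagy adaptor does this too, but the authors' design would miss it if it did.

These are the things I will ask for.

First, they should put lysines at exactly the two positions that now carry aspartates, in an otherwise identical construct. This is my essential request, since repeating the aspartate experiment would leave the ambiguity intact. It applies whatever the new partner's sequence looks like.

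Second, they should run empty vector, wild type and both mutants in parallel, using cytosol without detergent or crosslinker, and show the new partner in adjacent lanes of one blot.

Third, they should blot the bait and normalize partner recovery to it, so that poor expression of a mutant is not mistaken for lost binding. The empty-vector lane will define background.

Fourth, they should include a familiar groove partner on that blot, which ought to drop with the aspartates.

I will also spell out the interpretation. If the new partner drops with either mutant, its binding is groove-sensitive, and these pull-downs no longer support the headline claim. If it stays above background with both, a second site becomes a reasonable proposal, although a firm claim would need that surface mapped.

On the evidence supposed here, I will recommend major revision, with the lysine comparison required.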